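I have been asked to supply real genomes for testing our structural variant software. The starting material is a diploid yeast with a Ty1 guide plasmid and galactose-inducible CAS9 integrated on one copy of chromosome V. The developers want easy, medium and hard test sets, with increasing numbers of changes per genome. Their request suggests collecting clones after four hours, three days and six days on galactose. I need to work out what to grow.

CAS9 sits on only one homolog, so a single loss of heterozygosity or chromosome loss can remove it. Cutting at Ty1 makes both events hundreds of times more common, or more. A cell that lasts for days has probably picked up a few changes, shed CAS9 and stopped there, while its neighbors kept cutting and died.

That means my three sets would look much alike. I should expect around three alterations per genome in each, leaving aneuploidy aside, with about half being structural. The late sets would not serve as clean negatives either, even where CAS9 is gone.

I will give one four-hour pulse, move the cells to glucose and remove the guide plasmid to stop leaky cutting. Then I will sequence clones, confirm rearrangements with long reads and assign difficulty from the confirmed counts.

Support for this plateau is limited to one guide and one background. To check it here, I can add a small six-day batch, plating a thousandfold more cells, genotyping CAS9 and listing the selected event that removed it separately.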